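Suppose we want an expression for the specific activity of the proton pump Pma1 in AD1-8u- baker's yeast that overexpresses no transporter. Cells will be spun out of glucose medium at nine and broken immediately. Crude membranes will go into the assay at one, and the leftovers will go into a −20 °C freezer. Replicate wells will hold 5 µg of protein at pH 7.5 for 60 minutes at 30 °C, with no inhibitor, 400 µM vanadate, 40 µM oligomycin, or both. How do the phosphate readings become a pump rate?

The detail that counts is the timetable: the cells go straight from glucose to breakage, and the membranes are assayed before anything is frozen. We can see why by building up the signal.

1. Each well accumulates phosphate from the pump, from other enzymes and from nonenzymatic sources. Convert absorbance to nanomoles using standards that span the readings.

2. Divide by time and protein to obtain a rate. Here the divisor is 60 minutes × 0.005 mg, or 0.3 mg·min.

3. Write the uninhibited rate as R = fP + M + B. P is the pump activity of fresh, unstarved membranes, and f is the fraction left after any starvation or storage. M is the background blocked by oligomycin, and B is the background that resists both inhibitors.

4. Determine f. In crude AD1-8u- membranes, starving the cells for an hour in ice-cold water and then storing the membranes at −20 °C pushes Pma1 below detection at pH 7.5. No subtraction could recover P from such material. In this plan, the cells are never starved and only leftovers reach the freezer, so f = 1.

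5. Oligomycin removes M, which gives R(oligomycin) = P + B.

6. Adding vanadate as well removes the pump, which gives R(both) = B.

7. Subtract to obtain P = R(oligomycin) − R(both). Comparing vanadate alone with the uninhibited wells would also count whatever part of M vanadate blocks. Any transporter that resists oligomycin but responds to vanadate is still counted with P, so we call the result an estimate.

8. Average the replicates and compare the difference with their scatter, reporting a difference within that scatter as undetectable.

The schedule needs no handling correction or additional comparison. Run it as written, and report the phosphate difference between the oligomycin and double-inhibitor wells, divided by 0.3, in nmol per minute per mg.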